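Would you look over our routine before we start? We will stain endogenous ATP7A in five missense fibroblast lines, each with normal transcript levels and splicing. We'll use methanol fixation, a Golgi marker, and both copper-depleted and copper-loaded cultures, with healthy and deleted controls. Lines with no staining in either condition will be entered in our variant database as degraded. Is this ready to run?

Your last step treats failure to see something as proof that it is gone. That is unsafe whenever being seen takes more than being there, since everything that misses the further condition is scored negative. In yeast two-hybrid tests, proteins capable of binding can give no growth, probably because one is cleared too quickly to signal.

Your further condition is accumulation in the trans-Golgi network. Even healthy ATP7A becomes very faint when copper disperses it. A variant that cannot accumulate there may be blank under both treatments, and your database would then overstate degradation.

Keep the staining, but change that entry to "unresolved". With normal RNA, suspect failed Golgi localisation first, although that preference rests on few lines. Grow a spare flask of each culture, and run a Western blot on every unresolved line beside both controls. Enter a normal band as "present, but not concentrated in the Golgi". Enter a weak or absent band as "reduced, possibly unstable". With that addition, the plan is ready.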